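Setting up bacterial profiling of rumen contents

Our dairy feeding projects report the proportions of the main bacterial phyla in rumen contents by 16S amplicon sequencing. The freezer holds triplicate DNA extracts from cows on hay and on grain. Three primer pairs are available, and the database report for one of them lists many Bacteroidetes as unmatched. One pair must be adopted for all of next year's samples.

1. Score all three pairs against a current database twice, using plain mismatch counts and PrimerProspector's weighted scores. Plain counts may track sequencing better, although the evidence is limited, so see which fits your own results.

2. Keep the flagged pair in contention. Coverage only counts database entries that pass a cutoff. A taxon's read share is pᵢaᵢ / Σ(pⱼaⱼ), where p is its starting share of gene copies and a is its fold amplification. Bacteroidetes will therefore be inflated if they amplify better than the community average, even with poor predicted coverage.

3. Sequence the same triplicate extracts with every pair under production conditions. Stricter annealing may make gaps matter more, and mismatches near the 3′ end can cause real losses.

4. Run qPCR on those extracts for total bacteria, Bacteroidetes, and the other dominant or flagged groups. This step matters most, because it supplies an independent estimate. Use plasmid standard curves, check efficiencies and melting curves, and preferably run two total-bacteria assays. Divide group copies by total copies to get each qPCR share.

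5. Divide each group's read share by its qPCR share, and calculate the rank correlation across groups. Investigate ratios both above and below 1 when they exceed replicate variation. Checking only for losses would let an inflated phylum pass while it depresses all the others.

6. Classify the reads in each amplicon length peak before tightening size selection. Extra peaks can be real organisms.

7. Adopt the pair with the best combination of qPCR agreement, richness at equal depth, reproducibility, and few organelle reads from feed. These describe how it performs on our material.

8. Check important disagreements with a mock community or shotgun sequencing. The qPCR primers have biases too, so the ratios should not be used as correction factors.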